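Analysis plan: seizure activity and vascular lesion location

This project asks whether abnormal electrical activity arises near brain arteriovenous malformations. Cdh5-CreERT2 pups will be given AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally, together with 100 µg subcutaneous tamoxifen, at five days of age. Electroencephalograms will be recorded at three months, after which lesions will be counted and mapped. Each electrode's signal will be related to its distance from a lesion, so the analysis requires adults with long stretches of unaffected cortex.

Lesion counts rise roughly in proportion to vector dose, at about one per 1.6×10⁷ genome copies (GC) under this schedule. We will therefore aim for two lesions by giving 3×10⁷ GC per pup. A dose of 1×10⁹ GC looks small by gene-delivery standards, but would produce several dozen, leaving few electrodes far from a lesion and fewer mice alive to record. Because the proportionality is only weakly established, we will first test our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC and adopt the dose that gives separate lesions and survival to three months.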